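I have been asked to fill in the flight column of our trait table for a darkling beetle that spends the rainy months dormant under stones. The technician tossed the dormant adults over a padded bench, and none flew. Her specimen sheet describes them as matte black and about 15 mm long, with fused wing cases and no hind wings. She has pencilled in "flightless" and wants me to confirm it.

A hasty "flightless" can mislabel a dormant beetle that is able to fly but ignores being tossed. With a winged species that avoids wetness, I would check by placing adults on a wet earthen tile surrounded by water, so that they had a reason to leave and had to fly to do it. But these adults have no hind wings, and their wing cases cannot open. There is no hidden ability for a better stimulus to reveal. The toss result agrees with the anatomy, so I will enter "flightless" and cite the specimen sheet.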